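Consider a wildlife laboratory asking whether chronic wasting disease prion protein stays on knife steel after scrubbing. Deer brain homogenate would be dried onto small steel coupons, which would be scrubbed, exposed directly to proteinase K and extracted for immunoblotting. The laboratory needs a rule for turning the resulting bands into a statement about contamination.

Start with what can produce a band after digestion. It is either resistant prion protein or normal protein that the enzyme missed.

In suspension, size separates these possibilities, because resistant protein is trimmed by roughly 6–8 kDa. That reasoning requires all surviving resistant protein to be trimmed. The requirement fails for mouse RML6 dried onto 316L beads, which leaves weaker bands at the original positions. Deer prions on coupons might behave either way, so size alone cannot settle the matter.

Missed normal protein must therefore be measured separately. Coat coupons with uninfected deer brain, and dry, scrub and digest them identically. Blot both sets with and without enzyme, including unscrubbed coupons to confirm a strong starting signal. If digestion clears the uninfected coupons, leftover normal protein does not account for bands on infected ones.

Finally, digest undried infected homogenate, which involves neither steel nor drying and so must still shift. If it does not, or uninfected coupons keep bands, adjust and repeat. When both checks succeed, score persistent signal on infected coupons as contamination at either size.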